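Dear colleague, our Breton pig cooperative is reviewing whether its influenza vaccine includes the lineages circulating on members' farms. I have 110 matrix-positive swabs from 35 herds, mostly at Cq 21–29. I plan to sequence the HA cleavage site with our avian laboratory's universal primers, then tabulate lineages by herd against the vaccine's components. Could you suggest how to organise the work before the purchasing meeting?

Secure the typing first. Those primers could miss most swabs, even strong ones, probably through mismatch, so your table might omit a lineage the vaccine lacks. Separately align recent regional avian-like H1, human-like H1, pandemic H1 and H3. Design one closely matched, minimally degenerate pair for each, spanning 180–230 bases across the cleavage site. Pool them at 0.2 µM per primer in one-step RT-PCR and sequence the products. Most should work, but validation is limited, so pilot each lineage. Then build your table, showing untyped herds as unknown.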